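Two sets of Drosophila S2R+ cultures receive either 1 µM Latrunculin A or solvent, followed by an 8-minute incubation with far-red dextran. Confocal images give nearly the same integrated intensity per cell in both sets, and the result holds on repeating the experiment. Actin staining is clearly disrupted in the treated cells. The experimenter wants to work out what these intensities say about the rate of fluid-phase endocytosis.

Treat internal dextran as one pool, filled at rate J and emptied with rate constant k. Then dF/dt = J − kF, which gives F(t) = (J/k)(1 − exp(−kt)).

Exit is fast in these cells, which can shed around two-fifths of a load in five minutes, and latrunculin inhibits it along with entry. Suppose the drug halves J and stops exit. Treated cells then contain Jt/2, which equals the control value near t = 1.6/k. For an illustrative k of 0.2 per minute, that is 8 minutes, so equal brightness is compatible with a large defect.

For short times, F ≈ Jt(1 − kt/2). Staying within about 10% of true entry thus requires t < 0.2/k, or roughly 1 minute. Compare cultures at that pulse length, using 1–2 mg/mL dextran.

To obtain k independently, load untreated cells for two hours, wash, and chase in drug or solvent, sampling densely for five minutes. Take the initial fractional loss per minute. One pool is a simplification, and long loading can underestimate early recycling, so confirm that control uptake is roughly linear around your pulse and shorten it if necessary.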